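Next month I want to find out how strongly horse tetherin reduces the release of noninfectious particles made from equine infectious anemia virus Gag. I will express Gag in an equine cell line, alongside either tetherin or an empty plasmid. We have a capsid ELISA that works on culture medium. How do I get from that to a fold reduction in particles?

Simply dividing my two medium readings would compare all the released antigen, whether or not it is in particles. With HIV-1 and Vpu in HeLa cells, pellets can show a considerably bigger effect than medium. Even there, results are mixed across labs, so for horse cells and Gag particles this is a risk I must check for myself.

After removing debris, I'll keep a starting sample and pellet equal volumes, trying 23,000 g for three hours. Then I'll measure the starting sample, pellet and unpelleted liquid in one assay with buffers matched. If the parts don't sum to the whole, I'll sort out losses or interference before going further. I also need cellular Gag, since unequal production would distort either ratio.

Dividing pellet by starting amount gives each culture's pelletable share. The control-over-tetherin medium ratio, times the control share over the tetherin share, gives my pellet ratio. If the shares are alike, I'll use the medium figure. If they aren't, I'll write up both figures with their recoveries.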